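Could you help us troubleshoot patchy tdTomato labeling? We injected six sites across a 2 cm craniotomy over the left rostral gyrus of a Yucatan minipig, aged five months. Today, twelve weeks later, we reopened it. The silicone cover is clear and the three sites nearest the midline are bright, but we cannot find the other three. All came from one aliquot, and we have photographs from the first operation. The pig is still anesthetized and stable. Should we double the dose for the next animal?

This pattern can arise with six perfectly good injections. As a young Yucatan grows, its skull remodels and its brain tilts relative to the bone. Within about one to three and a half months, lateral cortex ends up beneath the rim while medial cortex remains exposed. A higher dose cannot reveal a buried site, so look before changing it.

1. Image the three bright sites now.
2. Match the surface vessels to your photographs. Do not navigate by the bone edge.
3. Follow the vessels beside each missing site. If they pass under the lateral rim, extend the craniotomy there.
4. Resecure the silicone and check fluorescence. Suspect failed expression only if the mapped cortex is exposed and still dark.
5. In the next pig, group the injections in the medial half, spaced front to back, leaving room for the objective and avoiding the sagittal sinus and its veins.

The size of the shift has not been established. Measure from each site to the rim at both operations to work out your own offset.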